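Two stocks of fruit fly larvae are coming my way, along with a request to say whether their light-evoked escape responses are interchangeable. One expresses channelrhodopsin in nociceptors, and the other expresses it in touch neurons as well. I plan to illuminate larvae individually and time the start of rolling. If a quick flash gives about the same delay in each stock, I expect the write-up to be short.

A quick verdict of "interchangeable" would claim more than flashes show. In mouse paw withdrawal, nociceptor and all-afferent lines respond fairly similarly to pulses, yet under slow ramps the first withdraws consistently and the second varies widely within animals. For my larvae, I must treat the ramp response as unknown until measured. I'll pilot intensity, ramp length and rest intervals, then give each larva pulses and about seven ramps. For each waveform, I'll compare stocks on median latency and coefficient of variation (SD/mean), with one value of each per larva.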